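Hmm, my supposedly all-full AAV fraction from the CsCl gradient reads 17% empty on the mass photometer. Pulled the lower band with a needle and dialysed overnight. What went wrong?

Most likely you drew some of the empty band along with the full one. That is common after a single CsCl spin, where 83% full is a respectable result. The bands sit close together, and pulling quickly or chasing the last of the lower band draws material down from above, especially in an overloaded tube.

First check the histogram, since that costs nothing. True empties form a distinct peak near 3.7 MDa, with fulls heavier by about 0.3 MDa per kb of single-stranded genome. If your 17% is just a tail falling inside the empty window, you may be counting poorly measured fulls or partially filled capsids. Rerun at about 10¹¹ particles/mL with fresh focus and calibration, collect at least 1,000 capsids, and fit the peaks. An empty capsid standard will fix the position if you have one.

Background can also account for part of the 17%. On bare glass, even all-full AAV8 can read several percent empty or more, probably because brief capsid contacts register at too low a mass. A buffer blank won't show this, and it may vary with serotype and setup. Before rebanding, measure replicates of a full-only control verified independently, for example by AUC, and trust only readings above its mean plus three standard deviations.

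The less likely cause is genome loss after collection, particularly if the sample was warmed, repeatedly frozen or dialysed into low salt. If you kept any undialysed fraction, desalt it quickly and measure it alongside. The same 17% points to the gradient or background, while fewer empties implicates dialysis or storage. Otherwise, compare qPCR titres with and without DNase, as recent leakage leaves unprotected genomes. For that problem, dialyse at 4°C into PBS with about 200 mM extra NaCl and 0.001% poloxamer 188, and freeze in single-use aliquots.

If the empties are real and you need fewer, reband in CsCl at about 1.38 g/mL for 24 to 48 hours, with little or no braking. Vent the tube, enter just below the full band with the bevel up, and draw slowly, leaving its upper edge behind. Better still, drip small fractions from the bottom and measure each before pooling. Expect to lose some yield. Anion exchange is the fallback, though it needs tuning for your serotype.

For routine transduction dosed by vector genomes, I'd use this prep as it is and record the apparent empty fraction.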